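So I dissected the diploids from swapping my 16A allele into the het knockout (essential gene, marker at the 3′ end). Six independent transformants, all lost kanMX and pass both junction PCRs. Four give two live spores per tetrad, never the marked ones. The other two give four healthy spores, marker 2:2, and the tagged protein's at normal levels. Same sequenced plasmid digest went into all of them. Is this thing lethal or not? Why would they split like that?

It's very probably lethal, and my bet is that the two viable transformants no longer carry all sixteen substitutions. Four independent integrants with death tightly linked to the marker are good evidence, whereas an allele can lose mutations during integration, and if it's lethal, those losses are what give you healthy spores.

The diploid still has a wild-type copy on the other homologue, which could template repair of part of the incoming allele. If your knockout left any coding sequence behind, a crossover there could do the same. Either way, you select only for the 3′ marker, so you can lose kanMX, pass both junction PCRs and make normal amounts of tagged protein while some or all of the sites are wild type. Sequencing the plasmid doesn't tell you what ended up in the chromosome.

Take a marked spore from each viable line, amplify the whole gene with primers outside the homology arms, and sequence across all sixteen sites, looking hardest at the 5′ ones, farthest from the marker. Do the same for the four other diploids, using one primer in the tag or marker so you read only the integrated allele. I'd expect 16A in those four and stretches of wild type in the other two.

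Mixed peaks in a viable spore would point to the next possibility, an extra wild-type copy from a duplication or disomy, which you can confirm by qPCR. If the spores are cleanly 16A, backcross them to look for a suppressor. An unlinked one should leave about half the marked spores dead, though two independent suppressed lines would be surprising.

To settle lethality, put the wild-type gene on a URA3 CEN plasmid into a verified diploid, dissect, and streak marked spores on 5-FOA alongside a tagged wild-type control. Rescue by the plasmid followed by no growth on 5-FOA also excludes a mere germination defect. Blot those diploids too, since your normal protein levels come from the suspect lines. If none has intact 16A, skip integration and put it on a CEN plasmid with its own promoter in the het knockout. Dissect and see whether it rescues the deletion spores, compared with wild type on the same vector, and resequence any survivors.

Keep the two odd ones, labelled by the substitutions they actually carry. If full 16A proves lethal, the reverted sites are candidates for the ones that matter, so they may have started your mapping for you.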